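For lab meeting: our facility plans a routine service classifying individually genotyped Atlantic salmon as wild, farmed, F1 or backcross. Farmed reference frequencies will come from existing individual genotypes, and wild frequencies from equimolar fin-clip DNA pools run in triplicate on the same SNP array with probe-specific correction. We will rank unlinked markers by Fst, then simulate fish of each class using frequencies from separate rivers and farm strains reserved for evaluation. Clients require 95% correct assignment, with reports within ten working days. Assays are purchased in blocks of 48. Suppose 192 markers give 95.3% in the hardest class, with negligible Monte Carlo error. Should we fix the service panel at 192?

The estimate exceeds the requirement by only 0.3 percentage points, so even a slight optimistic bias matters. Negligible Monte Carlo error shows that enough fish were simulated, but says nothing about whether the input frequencies are right.

Ranking by Fst favours markers whose differences were exaggerated by chance. Evaluation on separate rivers and farm strains deals with this, because independent sampling errors will not recur. Likewise, equimolar pooling limits unequal contributions, and triplicate arrays reduce random measurement noise.

Systematic error behaves differently. All wild frequencies come from pooled intensities, whereas all farmed frequencies come from individual calls. Any probe that misreads pools therefore creates an apparent difference between wild and farmed fish. Probe-specific correction reduces this error, but a calibration based on genotype clusters need not be exact at intermediate frequencies. Ranking then favours probes whose residual error widens the difference, and the same error recurs in the reserved rivers because they use the same probes and method. Simulated fish inherit that artificial separation and match the classifier's biased reference. Clients' fish, genotyped individually, will do neither.

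The size of the residual is unknown, but little is needed. Backcrosses differ from their neighbouring classes by only a quarter of the parental difference in expected ancestry. In a rough normal approximation, shrinking that separation by just one or two percent raises an error rate of 4.7% to 5%. A bias of 0.005 on an illustrative frequency difference of 0.3 would be enough. Buying another 48 assays might compensate, but the same simulation could not establish that.

There is thus a real risk that 192 markers will miss 95% in service, and the panel should not yet be fixed. Wild fish from the reserved rivers should first be genotyped individually, and the evaluation repeated with those frequencies and the classifier unchanged, adopting the smallest multiple of 48 that clears 95% allowing for sampling uncertainty.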